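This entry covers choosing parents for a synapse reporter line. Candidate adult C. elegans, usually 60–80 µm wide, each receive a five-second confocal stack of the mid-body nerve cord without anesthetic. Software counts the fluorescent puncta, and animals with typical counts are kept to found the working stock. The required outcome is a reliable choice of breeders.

1. Prepare 30% w/v Pluronic F127 at 4°C with uniform 30 µm polystyrene beads. Bead size matters most, because motion duplicates or drops puncta and misranks parents. Expect roughly 120 µm per stack in uncompressed gel, 24 µm with 40 µm beads, and 1–2 µm with 30 µm beads.
2. Confirm that 1 − (bead diameter / uncompressed worm width) is about 0.5–0.6. Adults need this much flattening for friction to hold them.
3. Place worms in 10 µL of buffer, and put suspension around them and on the coverslip. Work within two minutes, since it gels on warming.
4. Press down to a single bead layer and let it set near 25°C. Stacked beads widen the gap.
5. Track landmarks in several animals every five seconds before accepting counts, because performance is inconsistent across labs. Remount if they shift tens of microns, and register smaller shifts.
6. Free the candidates with buffer within ten minutes, as short confinement is well tolerated. Compare them with unmounted controls, remembering that subtle neuronal effects remain untested.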